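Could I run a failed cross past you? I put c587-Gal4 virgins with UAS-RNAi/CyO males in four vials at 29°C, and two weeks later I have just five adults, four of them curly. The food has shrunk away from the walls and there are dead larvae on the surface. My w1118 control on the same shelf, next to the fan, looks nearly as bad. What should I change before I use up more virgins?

Your food is almost certainly drying out. Shrunken food, dead larvae and a sick w1118 control all point to the fan and the heat. Four curly flies out of five is too few to implicate the RNAi.

1. Move the vials away from the fan and add an open pan of water, aiming for 60 to 70% humidity. A loosely covered box with damp towels also works.
2. Check the shelf with a thermometer in a vial of water, since fertility and survival fall quickly above 30°C.
3. Use fresh, deep food and add a few drops of water whenever it looks dry.
4. Use about ten females and five males per vial, flipping every two or three days, because plenty of larvae keep the food soft.

Try w1118 first for five days, holding your virgins at 18°C. Moist food and large, active larvae mean you can go ahead. Any surviving original parents can go onto fresh food too.

If the control recovers but straight-winged flies remain scarce, suspect developmental lethality, since c587 is also active outside the adult gonad. In that case, raise the cross at 18°C and shift the adults to 29°C for about a week, adding tub-Gal80ts if they still die. If you only need adult knockdown, I would use that schedule from the start.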